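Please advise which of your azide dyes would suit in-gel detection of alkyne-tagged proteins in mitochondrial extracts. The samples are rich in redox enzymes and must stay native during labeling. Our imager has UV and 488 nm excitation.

I would choose a water-soluble, sulfonated 488 dye carrying a picolyl azide, such as AF488 picolyl azide. It matches your imager, and the picolyl group chelates copper, allowing fast labeling at the low copper levels that redox enzymes tolerate best. The plain azide of the same dye is a good, cheaper option if the targets are robust. Fluorogenic azidocoumarins are useful when you cannot remove free dye, but they are dimmer and the common hydroxy version is poorly matched to UV excitation. As aryl azides, they can also attach to unusually reactive cysteines without copper or alkyne at millimolar concentrations. This may not matter at micromolar levels, but if you use one, check with untagged extract and dye alone.

Start with 1 to 2 mg/mL protein in phosphate or HEPES at pH 7.4, using digitonin or dodecyl maltoside if needed. Desalt away DTT, EDTA and Tris first. Add 20 µM dye, 100 µM copper sulfate premixed with 500 µM BTTAA or THPTA, and 1 mM aminoguanidine, then start the reaction with 2.5 mM fresh sodium ascorbate. Incubate capped and dark for 15 to 30 minutes at room temperature, stop with 1 mM EDTA, and desalt promptly. If the signal is weak, raise copper and ligand together to 250 µM and 1.25 mM, since extracts sequester copper.

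Copper and ascorbate can still damage reactive cysteines and iron-sulfur clusters, so assay an enzyme you care about before and after labeling. If activity suffers, shorten the reaction and use degassed buffers. Terminal alkynes need copper, so the fallback is to switch to an azide tag and a DBCO dye, accepting some background from thiols. If your tag is already a strained alkyne, use the plain azide without copper or ascorbate.

Scan at 488 nm with an emission filter near 520 nm, before any staining. Use clear native rather than blue native gels, because Coomassie quenches fluorescence. Include both a no-dye lane and an untagged extract given the full reaction. Mitochondrial flavoproteins fluoresce in this channel, and covalently bound flavin, such as that in SDHA near 70 kDa, can show up even after SDS-PAGE.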